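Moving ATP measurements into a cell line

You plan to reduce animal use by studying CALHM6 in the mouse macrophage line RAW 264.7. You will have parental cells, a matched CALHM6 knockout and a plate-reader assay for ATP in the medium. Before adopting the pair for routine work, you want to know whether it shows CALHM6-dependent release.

**What can go wrong:** Screening the pair only by brief calcium removal could make you discard a useful model. That treatment triggers CALHM1, but reveals no CALHM6-dependent release in mouse bone marrow-derived macrophages, which do show it under sustained stimulation. Why it fails has not been determined.

**What to try:** Pilot the conditions that work in those primary cells, since they are not established for this line.

1. Seed both lines equally in calcium-containing medium.
2. Add 1 mM ARL 67156 to every well to inhibit ATP breakdown. At the same time, give half of each line's wells 50 µg/ml poly(I:C) plus 100 ng/ml LPS.
3. Collect the unchanged medium after three hours and assay it by luciferase against matching nanomolar standards.
4. Deduct the knockout's stimulated increase from the parental increase. Check LDH, which exposes only gross differences in lysis.

**How to decide:** You can run chelation alongside. If neither assay distinguishes the lines, examine CALHM6 expression and ATP spike recovery before drawing conclusions. Adopt the pair only with an assay that separates them.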